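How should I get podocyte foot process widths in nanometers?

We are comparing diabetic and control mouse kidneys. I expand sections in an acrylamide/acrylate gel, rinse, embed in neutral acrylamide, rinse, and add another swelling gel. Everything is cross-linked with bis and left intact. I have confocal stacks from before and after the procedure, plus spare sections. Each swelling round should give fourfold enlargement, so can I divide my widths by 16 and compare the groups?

Best answer: You need a measured scale, and I would change the preparation before collecting the main dataset. Polymerized bis gels keep some unreacted vinyl groups, fixed to the network where rinses cannot remove them. Each new gel can therefore graft onto the previous one. This may reduce swelling, so dividing by 16 would underestimate widths. It may also make swelling patchy, which no single divisor corrects.

Take your spare sections through this sequence, in which steps 2 and 5 are the essential additions.

1. Image the tissue, form the first gel with about 0.075% bis, denature, and swell it roughly fourfold in water.
2. Consume the leftover vinyls with 0.2% ammonium persulfate and 0.2% TEMED in pure water. Include no monomer, and shake gently for 2.5 hours at 37 °C.
3. Clear the initiator with two water washes of 30 minutes, the first at 37 °C and the second at room temperature. Immunostain and swell in water again.
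4. Embed in neutral acrylamide. Without that support, the ionic monomers would roughly halve the gel's width.
5. Repeat the radical bath and both washes, since the neutral gel has vinyls too. Verify that the stain survives.
6. Soak in the second swelling mixture, polymerize, and expand in water.

Track landmarks throughout. Your expansion factor is the enlargement remaining when the last gel sets multiplied by the swelling afterward. Biological width is image width divided by that factor. Calculate it for each section, check it within glomeruli, and compare groups using the mouse as the replicate.

Your existing stacks may still be usable, because untreated gels can expand well and the gain from this step alone is uncertain. Run neighboring sections with and without it, register each to its starting image, and inspect scale, remaining deformation and foot process continuity before deciding.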